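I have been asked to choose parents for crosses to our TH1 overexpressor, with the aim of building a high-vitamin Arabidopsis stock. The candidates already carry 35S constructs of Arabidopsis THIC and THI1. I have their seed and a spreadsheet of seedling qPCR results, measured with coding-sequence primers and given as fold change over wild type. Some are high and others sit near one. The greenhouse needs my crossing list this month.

Each of these values adds native transcript to transgenic transcript, and the native share can apparently shrink, even for THI1, which lacks THIC's riboswitch. A candidate near one for both genes could therefore hold over tenfold more free thiamin and be my best parent. The evidence is thin, so I need measurements before choosing.

I will replate every candidate, assay construct-only transcribed regions with wild type as the negative control, and quantify thiamin and each of its two phosphates by LC–MS/MS from those plates. Lines expressing both transgenes and accumulating the most vitamin get crossed.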